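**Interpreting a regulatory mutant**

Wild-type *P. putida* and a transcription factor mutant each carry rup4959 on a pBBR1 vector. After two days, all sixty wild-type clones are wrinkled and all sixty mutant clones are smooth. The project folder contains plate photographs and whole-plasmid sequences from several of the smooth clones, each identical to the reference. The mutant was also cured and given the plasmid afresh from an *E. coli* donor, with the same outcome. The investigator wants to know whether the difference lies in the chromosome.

Data like these arise when a multicopy cyclase raises c-di-GMP and one host fails to respond by wrinkling. A damaged plasmid can mimic that pattern, and electroporation has been reported to rearrange this type of construct. That possibility matters when smooth clones contain unexamined plasmids. In this case, the sequences came from the smooth clones themselves and match the reference, and a fresh transfer gave the same phenotype. Read the difference as chromosomal, and proceed to ordinary complementation to establish whether the transcription factor is responsible.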